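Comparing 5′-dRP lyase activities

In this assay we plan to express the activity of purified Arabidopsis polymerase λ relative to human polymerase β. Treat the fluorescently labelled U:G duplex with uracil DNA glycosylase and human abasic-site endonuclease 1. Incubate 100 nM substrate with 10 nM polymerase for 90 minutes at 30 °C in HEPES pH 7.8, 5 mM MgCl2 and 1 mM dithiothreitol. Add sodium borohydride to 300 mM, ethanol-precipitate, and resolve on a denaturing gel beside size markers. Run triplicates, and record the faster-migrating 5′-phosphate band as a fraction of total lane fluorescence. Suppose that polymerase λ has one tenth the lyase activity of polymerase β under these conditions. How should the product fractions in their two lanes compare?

Product fraction tracks activity only while a small part of the substrate has been used. Here, complete conversion takes just ten turnovers per enzyme, and you allow 90 minutes. Polymerase β is an efficient dRP lyase, capable of roughly a turnover per minute or more, so it should exhaust the substrate well before you stop the reaction. Its lane then stops changing while polymerase λ catches up.

As a rough illustration, if β removes dRP with an apparent rate constant of 0.1 per minute, it reaches essentially 100%, while λ at 0.01 per minute reaches about 60%. If both are three times faster, λ reaches about 93%. For the lanes to differ by nearly tenfold, β would have to convert only about a quarter of the substrate or less, which is unlikely with active enzyme.

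The dRP group is also lost spontaneously by β-elimination, giving the same 5′-phosphate band. Borohydride prevents further loss during workup, but cannot undo what happened during incubation. This background probably won't dominate, but it adds to the weaker signal and narrows the gap further.

Expect the lanes to look much more alike than ten to one, with β near its plateau and λ probably at half that level or more, possibly indistinguishable. The endpoint ratio would substantially overstate λ's relative activity. Take a time course starting below one minute, dilute β as needed, and subtract a matched no-polymerase control. Then compare initial slopes per unit enzyme below about 20% conversion, where the tenfold difference should appear.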